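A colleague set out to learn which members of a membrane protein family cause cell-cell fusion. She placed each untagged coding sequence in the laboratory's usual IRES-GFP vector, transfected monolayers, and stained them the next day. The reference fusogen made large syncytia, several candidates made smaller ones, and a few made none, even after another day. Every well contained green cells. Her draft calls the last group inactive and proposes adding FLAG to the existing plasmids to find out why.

The positives are acceptable, but the inactive calls are premature. A downstream IRES-GFP cassette can leave a weak, functional fusogen with no visible syncytia. Fluorescence confirms transfection without showing how much candidate protein was made, and waiting longer may not help. The reference offers little reassurance, since a strong fusogen can tolerate a construct that conceals a weak one.

The next experiment should use each candidate untagged and alone on its transcript, in a common backbone. She should run these beside the original plasmids, with empty vector and the reference, and monitor transfection with GFP in separate wells. Staining nuclei and F-actin at 18 and 48 hours will allow a matched comparison. That check matters because the evidence for the effect is qualitative and its cause is unknown.

FLAG should wait. Even a short tag can disturb expression, location or fusion, so adding one now would stack two possible artifacts. Candidates that reproducibly fuse only without the cassette should be described as fusogenic with construct-dependent detection.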